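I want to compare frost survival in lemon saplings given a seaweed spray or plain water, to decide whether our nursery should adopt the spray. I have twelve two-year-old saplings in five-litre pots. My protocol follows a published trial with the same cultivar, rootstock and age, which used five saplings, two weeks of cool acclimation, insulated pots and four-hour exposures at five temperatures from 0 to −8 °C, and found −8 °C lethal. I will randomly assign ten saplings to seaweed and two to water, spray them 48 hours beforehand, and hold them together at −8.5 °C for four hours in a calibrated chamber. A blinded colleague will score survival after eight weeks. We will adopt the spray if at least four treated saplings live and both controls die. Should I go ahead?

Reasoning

Using only two controls makes sense if untreated saplings are almost certain to die, so I first look at what supports that. Five saplings across five temperatures suggests just one plant at −8 °C. One death is quite compatible with a survival rate of 30 or 40%. The extra half degree helps, but small differences in acclimation can shift hardiness by that much.

Suppose the spray does nothing and each sapling has a 40% chance of living. Both controls die with probability 0.6 squared, or 36%, and at least four of ten treated plants survive about 62% of the time. Multiplying gives a 22% chance of adopting a useless spray. At 30% survival, it is still about 17%. Seen another way, if exactly four of the twelve live, random assignment alone puts all four in the treated group 42% of the time. That result would meet the rule while showing almost nothing.

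Would an even split do better? With six per group, the chance that all four survivors fall in the treated group is 15 in 495, or 3%. Five survivors against one gives about 4%, and six against two gives 3%. The same twelve plants could then provide real evidence without assuming that the frost is always lethal, although only a large benefit would show.

The physical arrangements concern me less. Pots can expose roots to unrealistic cold, but five insulated litres should cool slowly over four hours. Spraying both groups two days ahead makes a difference in surface wetness unlikely, and eight weeks with blinded scoring should distinguish leaf drop from death.

I would not go ahead with ten and two, because I am confident that the lethality it relies on has not been established. Randomize six saplings to each group, keep the rest of the protocol, and adopt the spray only if the treated group has at least four more survivors than the water group.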